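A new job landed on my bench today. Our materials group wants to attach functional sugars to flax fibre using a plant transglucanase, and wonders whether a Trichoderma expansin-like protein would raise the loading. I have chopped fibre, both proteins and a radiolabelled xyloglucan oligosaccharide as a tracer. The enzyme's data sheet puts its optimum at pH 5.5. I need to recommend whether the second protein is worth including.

An expansin's contribution to cellulose grafting can disappear at the very pH where the enzyme works best. If I follow the data sheet alone, I could reject a helpful additive, so pH has to vary from my first experiment.

1. I'll use pH 4.5, 5.5, 6.0 and 6.8, provided activity is measurable, each with and without the additive in triplicate. That brackets the optimum and covers typical plant wall values. Storage buffers shift pH, so I'll measure it in scaled-up mock mixtures.
2. I'll include untreated and 6 M NaOH-pretreated flax, since pretreatment can greatly raise activity.
3. Each 20 mg portion gets 20 µL holding 0.4 µg additive or matched buffer. Then I'll add 10 µL containing enzyme, 1 kBq tracer, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA).
4. I'll incubate at 22°C, choosing the enzyme dose and time from a pilot extending to 24 hours. Incorporation must be linear at every pH.
5. After stopping with formic acid, I'll strip noncovalently bound label in 6 M NaOH for 12 hours at 20°C and one hour at 100°C. That needs alkali-resistant vessels and face protection. An overnight rinse in running water, drying and counting follow.
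6. I'll subtract inactivated-enzyme blanks and calculate both the fold change and the absolute rate gain at each pH, because weak baselines exaggerate fold changes.

Wherever I see a response, I'll check that it grows across 0, 0.4 and 0.8 µg and that the additive alone makes no product. It should survive BSA at 16.7 mg/mL, arguing against mere blocking of enzyme adsorption. It should also vanish with soluble xyloglucan as donor if cellulose accessibility is responsible.

The precedent is thin, covering one enzyme and one bacterial expansin, both unpurified. I can't borrow their best pH or size of benefit for a fungal protein on flax.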